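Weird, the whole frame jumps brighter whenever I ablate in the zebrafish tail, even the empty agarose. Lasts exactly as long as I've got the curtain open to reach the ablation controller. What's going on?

That's almost certainly room light reaching the detector through the open curtain. Empty agarose can't mount a wound response, and the timing follows the curtain. To confirm, record while opening it without firing, then have someone keep it closed around you while you ablate.

- The best fix is to move the controller outside the curtain, or trigger it by software or foot switch.
- If you have to reach in, turn off the room lights, turn monitors away and cover indicator LEDs. This also protects sensitive detectors, particularly GaAsP PMTs.
- For existing movies, subtract the mean of an empty agarose region from each frame before calculating ΔF/F. Exclude frames that are saturated or unevenly lit.

Check that a second agarose region is flat after subtraction, because the leak overlaps the earliest wound response and could pass for a fast onset.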